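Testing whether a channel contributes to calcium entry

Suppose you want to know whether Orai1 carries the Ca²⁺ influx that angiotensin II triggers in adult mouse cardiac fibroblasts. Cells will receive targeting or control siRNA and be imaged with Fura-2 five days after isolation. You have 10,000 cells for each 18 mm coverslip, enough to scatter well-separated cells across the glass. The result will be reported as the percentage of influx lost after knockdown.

That percentage requires controls with measurable entry. Scattered on glass, these fibroblasts become myofibroblast-like within about five days, release less Ca²⁺, and may lose entry altogether. Keep local density above roughly 300 cells/mm². Place 10,000 pre-plated cells in a 10 µL drop, at most 6 mm wide, on dry glass. Allow 1–2 hours in a humidified incubator, then gently add 1–2 mL of medium. Image the patch's interior, matching density between groups. The target rests on limited evidence, so confirm entry in controls before interpreting the knockdown.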